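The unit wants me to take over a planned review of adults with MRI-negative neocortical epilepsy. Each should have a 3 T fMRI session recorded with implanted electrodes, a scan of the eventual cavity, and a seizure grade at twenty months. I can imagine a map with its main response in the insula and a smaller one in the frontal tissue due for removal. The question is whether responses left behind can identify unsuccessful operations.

That imagined map is the one I mustn't count as a predicted failure. With a smaller cluster excised, people often do well despite the remaining peak. The bad sign is a cavity that takes no significant cluster at all.

First I need trustworthy maps. For each discharge type, I'll keep positive clusters at z > 3.1 and P < 0.01, call the best two peaks z1 and z2, and discard the map unless 0.0813·z1 + 0.6135·(z1 − z2) exceeds 1. Losing half would be normal.

After coregistration, only direct hits on the main peak and total misses will enter Fisher's exact test of Engel I–II against III–IV. Maps like my insular example get their own line, as do those whose main cluster is cut with the peak up to 2 cm outside.

Experience differs between labs, so I'll check how our total misses and smaller-cluster excisions fare, counting nobody twice and noting how much tissue went. Individual forecasts can wait for validation. Both in-between groups will go into the review as indeterminate.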